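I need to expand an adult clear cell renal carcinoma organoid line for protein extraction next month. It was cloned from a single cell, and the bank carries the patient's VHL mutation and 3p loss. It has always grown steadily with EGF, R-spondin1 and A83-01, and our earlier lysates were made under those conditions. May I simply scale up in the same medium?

Yes, go ahead. R-spondin1 and A83-01 become a liability when a culture contains normal kidney epithelium, as fresh surgical digests often do, because they help those cells compete with a tumour that generally needs neither. Your line descends from one verified tumour cell, so there is no normal population for them to favour. Changing the recipe would only complicate comparison with your earlier lysates. Thaw a banked vial, keep all three factors at their current concentrations, split at your usual ratio, and harvest at the same interval after feeding as before.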